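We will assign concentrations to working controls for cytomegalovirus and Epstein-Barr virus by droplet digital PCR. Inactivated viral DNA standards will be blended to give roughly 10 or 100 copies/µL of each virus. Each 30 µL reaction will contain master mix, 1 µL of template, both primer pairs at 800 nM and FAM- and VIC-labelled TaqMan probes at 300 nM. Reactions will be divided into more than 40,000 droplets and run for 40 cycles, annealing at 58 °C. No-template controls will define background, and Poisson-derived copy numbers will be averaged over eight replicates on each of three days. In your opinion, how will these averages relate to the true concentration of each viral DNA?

Droplet digital PCR distributes template among droplets, amplifies to an endpoint and counts the positives. Poisson statistics convert the positive fraction into a concentration without a standard curve. Modest differences in amplification efficiency therefore have little effect, provided positive and negative droplets remain distinguishable.

Here, each reaction receives about 10 or 100 copies of each target in more than 40,000 droplets. Almost every positive droplet starts with one molecule, and the two viruses rarely share a droplet, so saturation and duplex competition are negligible. The primer, probe and cycling conditions are conventional.

Ten copies per reaction might seem too few for assigning a value. Sampling alone gives a coefficient of variation of roughly 32% per reaction, compared with 10% at 100 copies. However, this scatter is random and does not push the mean in either direction. Across 24 reactions, about 240 or 2,400 molecules are sampled, reducing the sampling error of the mean to roughly 6.5% or 2%. Pipetting and unread droplets add a little uncertainty, and the no-template controls account for occasional background positives.

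The averages should therefore lie close to the true concentrations of amplifiable CMV and EBV DNA, roughly within 15% for the low control and 5 to 10% for the high one. The design is suitable for assigning working values, each reported as a mean with its confidence interval.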